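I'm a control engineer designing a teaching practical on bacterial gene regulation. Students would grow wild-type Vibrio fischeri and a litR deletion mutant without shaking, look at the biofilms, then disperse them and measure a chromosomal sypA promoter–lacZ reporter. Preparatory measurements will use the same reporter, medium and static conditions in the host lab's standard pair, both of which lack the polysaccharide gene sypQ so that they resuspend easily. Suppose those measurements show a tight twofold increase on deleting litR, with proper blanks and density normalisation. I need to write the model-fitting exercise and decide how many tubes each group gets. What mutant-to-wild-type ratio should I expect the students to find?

The natural prediction is twofold. The reporter, medium and growth conditions match, and sypQ acts downstream of transcription. In control terms, removing it looks like disconnecting a load without touching the controller.

But what if the students find almost no difference? How could that happen? The load may feed back. LitR restrains biofilm formation, so the students' mutant should build a stronger, stickier film than their wild type. Cells in that film meet different oxygen and nutrient levels and grow at different rates. All of these can alter reporter output. Blocking polysaccharide assembly may also stress the cell envelope and change signalling. The preparatory pair therefore measures the effect of litR in a different physical state.

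Is the measurement itself transferable? I doubt it. The lab deletes sypQ precisely because intact biofilms resist resuspension. Leftover clumps distort density readings, pipette unevenly and permeabilise poorly. The cells with the most syp activity may be the ones most often missed. This would affect the mutant more than the wild type, so it would not cancel in the ratio.

Do the tight preparatory data rule this out? No. They show precision in strains where these effects are largely absent. More tubes would reduce scatter but leave the bias.

So I would not build the exercise around twofold. My best guess is a ratio nearer one, perhaps 1 to 1.5, with wider scatter. I am fairly sure the preparatory ratio is unsafe to transfer, but much less sure of the size or direction of the change.

Pilot the students' exact strains and dispersal method before fixing numbers. Budget provisionally for four tubes per strain per group, with data pooled across the class. Write the exercise with the ratio as a free parameter, so that no detectable difference is a legitimate result.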